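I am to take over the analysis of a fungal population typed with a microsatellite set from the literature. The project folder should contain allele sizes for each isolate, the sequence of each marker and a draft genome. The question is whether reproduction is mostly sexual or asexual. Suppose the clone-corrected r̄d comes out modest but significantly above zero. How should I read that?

My instinct would be to write "clonal", but the test assumes unlinked loci, and different names don't guarantee different DNA. One published fungal panel has markers that overlap in an assembly. Such pairs are tightly linked and would probably raise r̄d, though I can't say how far. Whether my set has any is an open question, and checking is cheap.

So I'll blastn the sequences against the draft, compare start and end coordinates, and group whatever is nested, overlapping or close. I should remember that separate contigs don't prove independence.

If groups appear, my first attempt will be to retain one member of each. Some isolates may then become indistinguishable, so I must redefine genotypes and clone-correct afresh before running 999 permutations. Then I'll swap in the other members and repeat.

What if significance vanishes? Fewer markers can mean less power, so I'll also drop equally many unrelated markers from the full set as a control. If association persists instead, I'll test within any distinct lineages before calling it clonality.

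Where full and pruned sets agree, I'll report the conclusion as robust to pruning. Otherwise I'll go with the pruned one and state whether lost power could explain the change.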